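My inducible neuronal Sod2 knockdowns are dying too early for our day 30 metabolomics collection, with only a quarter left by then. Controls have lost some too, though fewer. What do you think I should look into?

My best bet is that the knockdown is simply too severe for a day 30 collection, with the induction conditions adding some mortality in both groups. Sod2 loss shortens life, so you may need an earlier time point or gentler induction. I'd avoid just rearing more flies, because the surviving quarter could be those with the weakest knockdown, or so sick that you mostly measure starvation.

Look at induction first, especially if controls have lost more than about 10%. With Gal80ts, 30 days at 29°C is well into old age, so collect earlier or try 27°C and confirm knockdown. With GeneSwitch, compare 50, 100 and 200 µM RU486 against vehicle, since the drug and activated driver can have their own costs.

Next, check husbandry, because weak flies get stuck in food that healthy ones tolerate. Keep about 20 per vial, sexes separate, flip every two days and lay the vials on their sides. Then consider expression before induction. Poor eclosion, weak day 1 climbing or reduced Sod2 transcript in newly eclosed heads would point to that. Rearing at 18°C helps with Gal80ts and can tighten repression by trimethoprim-stabilized Gal80-DD, while a leaky GeneSwitch driver may need replacing.

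One survival experiment should separate these. Run knockdowns and a background-matched control hairpin, each induced and uninduced, with 80 to 100 flies per group. Extra deaths in induced controls implicate the treatment, losses in every group suggest food or handling, and deaths in uninduced knockdowns suggest leak or background. Any further excess in induced knockdowns is probably your phenotype.

For the next collection, use your existing counts to choose the last age with 80 to 90% knockdown survival, and add an earlier point to catch changes that precede illness. Snap-freeze five or six replicates per group at the same time of day, and use heads so that body tissue doesn't swamp the signal. If day 30 is essential, fall back on a weaker hairpin.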